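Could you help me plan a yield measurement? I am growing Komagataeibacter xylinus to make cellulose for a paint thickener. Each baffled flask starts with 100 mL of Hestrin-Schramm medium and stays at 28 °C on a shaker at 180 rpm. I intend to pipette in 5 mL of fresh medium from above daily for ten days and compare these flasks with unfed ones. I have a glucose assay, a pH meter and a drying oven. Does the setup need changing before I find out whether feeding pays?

You can keep your setup. Daily additions cause trouble in static culture, where they can submerge a floating pellicle and leave a succession of unbonded sheets. Someone growing a single thick slab would anchor the first pellicle in roughly 1 mm mesh at the starting surface. Your flasks are shaken continuously, so the cellulose grows as suspended pellets and clumps. There is no surface sheet to anchor, and a standard fed-batch comparison will answer your question.

1. Start several fed and unfed flasks from the same inoculum, and assign their shaker positions at random.
2. Measure the starting glucose and pH. Feed as planned, recording all volumes added or sampled, and return the flasks to the shaker promptly.
3. Harvest both groups on the same day. Record the final volume, glucose and pH.
4. Filter the entire contents of each flask, including material stuck to the glass. Clumps make small subsamples unreliable.
5. Remove cells with 0.1 M sodium hydroxide at about 80 °C for an hour, wearing gloves and eye protection. Repeat if the material stays coloured, then rinse to neutral pH.
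6. Dry to constant mass and weigh. Take particular care over washing and drying, because retained cells, medium and water would all count as product.
7. Calculate cellulose per flask, per litre of total medium supplied and per gram of glucose consumed. Glucose consumed is the starting mass plus the mass fed, minus what remains and what you removed in samples.
8. Report the differences between groups with confidence intervals, treating each flask as one replicate.

The fed flasks receive 150 mL in total and the others only 100 mL, so a heavier harvest alone will not show that feeding pays. Use cellulose per litre supplied if medium is your main cost, and cellulose per flask if shaker space is.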